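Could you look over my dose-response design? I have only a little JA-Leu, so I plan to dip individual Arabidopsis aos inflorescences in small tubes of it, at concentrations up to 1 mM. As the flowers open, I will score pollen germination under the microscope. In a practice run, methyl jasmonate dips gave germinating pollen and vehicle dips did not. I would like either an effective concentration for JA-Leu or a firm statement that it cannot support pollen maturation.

Save your JA-Leu until you know that dipping can reveal an active conjugate. JA-Ile, the established hormone, essentially fails to restore fertility as a spray, and you should not count on immersion or a 1 mM dose to fix that. The likely obstacle is reaching anthers while buds are still closed. Scoring pollen leaves that obstacle in place, and volatile methyl jasmonate may simply bypass it.

Dip at least six plants per treatment daily for two weeks in 500 µM JA-Ile, 0.1% Tween-20 vehicle or 440 µM methyl jasmonate, housing the last separately. Score germination exactly as planned. If JA-Ile reproducibly restores it, run your series with those three controls, adding aos gh3.10 jar1 plants to check whether any response depends on conversion to JA-Ile.

If JA-Ile fails, a flat JA-Leu curve would be uninterpretable, even with JA-Leu detectable in flower extracts. Try placing solution inside buds, or measure COI1 binding with several JAZ partners. Neither is a proven fix here, so establish a JA-Ile response there first.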